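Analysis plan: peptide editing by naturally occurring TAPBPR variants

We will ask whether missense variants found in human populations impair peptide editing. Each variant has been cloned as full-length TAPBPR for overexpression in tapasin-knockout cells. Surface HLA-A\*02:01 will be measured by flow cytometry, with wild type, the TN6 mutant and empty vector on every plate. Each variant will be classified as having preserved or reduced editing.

Classification will require recloning each luminal domain onto the HLA-G transmembrane domain, which permits surface expression. Full-length constructs could misclassify defective variants, because even TN6, which loses binding to folded MHC-I, rescues in that form, probably by chaperoning nascent molecules. We will first test wild type and TN6 with both anchors, scoring fluorescence as (mutant − vector)/(wild type − vector). TN6 should score high when full-length and near zero when chimeric. Because this expectation rests on one cell line, we will infer editing only if chimeric TN6 fails to rescue in ours.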